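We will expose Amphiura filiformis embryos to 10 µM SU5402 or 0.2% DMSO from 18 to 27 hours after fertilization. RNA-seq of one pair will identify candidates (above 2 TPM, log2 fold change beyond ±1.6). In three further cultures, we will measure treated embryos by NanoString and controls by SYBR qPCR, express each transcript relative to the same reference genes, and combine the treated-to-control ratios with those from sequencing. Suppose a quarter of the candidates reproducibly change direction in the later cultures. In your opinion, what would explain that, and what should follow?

A treated-to-control ratio works because a transcript's detection efficiency cancels when both samples are measured in the same way. That holds for the sequencing pair. In the later cultures, however, the numerator comes from NanoString and the denominator from qPCR. Each ratio is therefore the true fold change multiplied by the transcript's relative response on the two platforms.

Shared reference genes correct for RNA input, but they cannot remove differences specific to each probe and primer pair. Reversing a true log2 change of 1.6 requires an opposing bias of just over threefold. That is quite plausible: a per-cycle amplification factor of 1.9 instead of 2.0 produces roughly a 3.6-fold discrepancy over 25 cycles, before any difference in probe capture is counted. The same assays are used for every culture, so the error would repeat faithfully.

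The other concern is selection from one sequencing pair. Near 2 TPM, noise or a slight difference in developmental stage can create false candidates. Measured properly, these should mostly fall back towards no change, rather than reverse consistently. They would, however, be particularly easy for platform bias to push in the opposite direction. True biological reversal of so many genes under the same dose and timing is much less likely.

The best explanation is therefore that treatment is completely confounded with platform in the later cultures. Those ratios should not be combined with the sequencing ratios, and even the three quarters that agree cannot count as validated. Treated and control RNA from each culture should be remeasured together on one platform, with references checked for stability under SU5402. Running the same control RNA on both platforms would confirm the diagnosis, since the reversed genes should show apparent changes without any treatment. Only within-platform ratios should then be compared, and only reversals that survive deserve biological follow-up.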